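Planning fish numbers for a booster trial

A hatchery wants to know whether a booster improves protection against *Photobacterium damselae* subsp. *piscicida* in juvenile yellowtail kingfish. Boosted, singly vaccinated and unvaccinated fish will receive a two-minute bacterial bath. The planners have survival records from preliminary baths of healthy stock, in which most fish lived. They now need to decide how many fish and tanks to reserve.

Sample size depends on control mortality, so make that reliable first. This bacterium appears to cross intact kingfish skin poorly. Brief baths give low, erratic mortality even at 10⁷ CFU/mL, and adjusting the concentration is unlikely to help. A small wound makes mortality follow dose.

With ethical approval, anesthetize each fish, make one 1–2 mm scalpel cut on the tail, and immerse it promptly for two minutes. Because the supporting evidence is limited, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL about three weeks ahead. Use about 20 unvaccinated fish per dose across two tanks, plus intact fish for comparison. Select the concentration giving 60–80% mortality, and enter that mortality in the power calculation with the smallest booster benefit worth detecting.

Uninjured fish rarely catch this infection from tankmates, so each replicate tank can hold equal numbers of all three marked groups. Cut fish may be more susceptible, so also budget for wounded, sterile-bath controls in shared tanks and on separate water. Any booster effect acting at the skin may be missed.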